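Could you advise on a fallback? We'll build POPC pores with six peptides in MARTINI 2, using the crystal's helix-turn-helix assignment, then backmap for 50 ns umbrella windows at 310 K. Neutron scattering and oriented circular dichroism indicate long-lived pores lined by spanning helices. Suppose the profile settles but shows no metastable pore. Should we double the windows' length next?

Longer windows would continue from the structures you already have. When every repeat inherits one early decision, the repeats can agree closely however much that decision has moved the answer.

People matching neural network layers to brain regions meet this too. Their best layer recurs in new listeners, yet changes with the comparison metric, so recruiting more listeners never exposes the dependence.

Your inherited decision is the turn. In MARTINI 2 it removes helical dihedral restraints, and even a one-residue hinge can let peptides enter the pore folded into a U. Straightening can take microseconds, far beyond 100 ns. These shapes survive backmapping and support the pore poorly, so a settled profile can be tens of kJ/mol too high, and you might dismiss a stable pore.

Results differ between labs, so first count U-shaped and spanning peptides on both sides of backmapping. Then rebuild with a continuous helix, as your experiments indicate. The atomistic peptide remains free to bend. Hold at nucleation coordinate 0.7 for 5 µs, equilibrate each window for 500 ns before backmapping, and prepare three replicas. Recount the shapes, and report the two preparations separately.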